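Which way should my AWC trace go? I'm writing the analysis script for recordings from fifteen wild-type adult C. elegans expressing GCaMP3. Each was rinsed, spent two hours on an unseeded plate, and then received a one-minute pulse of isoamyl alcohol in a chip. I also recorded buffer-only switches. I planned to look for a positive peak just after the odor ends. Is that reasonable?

Yes, look for a rise after removal. The time to doubt that expectation is when wild-type adults go directly from their food to the microscope. Feeding can effectively turn the response off, leaving an average near zero. Your animals spent two hours on an unseeded plate, so they were already deprived of food and the ordinary expectation applies.

Define F₀ as the mean fluorescence in a fixed baseline window and convert each recording to (F − F₀)/F₀. Align the traces to odor removal, take each maximum within the same window afterward, and display all fifteen peaks with their mean.

Run the buffer switches through the identical script. They show how much of a peak comes from noise or from spontaneous transients, which can become more common with longer starvation.

Reports on the feeding effect vary among labs, and there is no established minimum wait, so confirm that your own odor peaks exceed those controls. If they do, report the usual removal response and state the time off food, including time in the chip.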